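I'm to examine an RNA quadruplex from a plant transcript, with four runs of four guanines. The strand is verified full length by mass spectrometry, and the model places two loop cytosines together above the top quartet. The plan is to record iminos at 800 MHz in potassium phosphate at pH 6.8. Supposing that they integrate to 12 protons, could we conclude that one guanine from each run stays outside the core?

A truncated strand would be most people's first objection, but the mass rules that out. What bothers me is arguing from missing signals when the missing nuclei would lie next to something ionisable. A group that toggles between charged and uncharged forms can blur nearby lines beyond detection if its timing falls in the microsecond-to-millisecond range. An intact structure then looks smaller than it is.

My two cytosines could pair, which would raise their pKa, and rest on the top quartet. In a bromoguanine-substituted DNA fold, that arrangement wipes out all four underlying iminos near neutrality, probably by protonation exchange. The evidence is narrow, and this RNA may have another pH window or none. Still, 12 protons could mean three quartets or four, and I might assign four core guanines to the loops.

A cold spectrum wouldn't decide it, since the loop motion might continue. I'll fold once, then collect spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2 and 8.3 without heating again. At each point I'll compare the aromatic fingerprint and count iminos by area.

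A concealed quartet should add four protons' worth, most likely below pH 6, while the other peaks persist. A fresh set of peaks would suggest refolding, and that count wouldn't apply at 6.8. If the extra area appears within the same fold, I'll look for its cyclic H1–H8 NOEs before reporting a fourth quartet.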